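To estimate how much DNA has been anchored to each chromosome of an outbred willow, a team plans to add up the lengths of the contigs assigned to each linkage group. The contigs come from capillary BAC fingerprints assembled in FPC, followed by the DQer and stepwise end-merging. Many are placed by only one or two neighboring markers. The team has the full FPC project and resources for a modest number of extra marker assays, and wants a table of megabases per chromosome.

The sums assume that each contig comes from one chromosome, so consider how that can fail.

FPC infers overlap from shared band sizes. Unrelated regions, perhaps containing repeats, can share enough bands to join during the stringent initial build. Their other bands fit poorly into one consensus order, so FPC labels clones questionable (Q). The DQer responds by tightening the cutoff, which removes only weaker overlaps. A strong false join thus keeps both its connection and its Q clones, escaping merge audits and often stricter rebuilds.

This suggests ranking by f = Q clones / total clones and inspecting contigs with f of about 0.2 or more, except tiny ones with one Q. Since Q clones have other causes, independent evidence must decide. Test mapped single-copy markers on several clones per section. Where at least two clones belong to each of two chromosomes, split between the groups, confirm each piece's location, and credit its length separately. Then calculate the totals.

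The value 0.2 is empirical, thinly supported and inconsistent between laboratories. Check it against a random sample of low-f contigs before trusting the table.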